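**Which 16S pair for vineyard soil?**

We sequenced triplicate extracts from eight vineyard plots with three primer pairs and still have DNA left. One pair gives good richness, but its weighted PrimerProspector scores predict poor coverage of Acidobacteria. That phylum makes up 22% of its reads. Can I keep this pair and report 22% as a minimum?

**Best answer:** It may be an overestimate. A mismatched phylum gains read share whenever it amplifies better than your community's average, so coverage cannot tell you the direction of bias.

Run qPCR for Acidobacteria, other dominant groups and total bacteria on those extracts. For each pair, calculate read share ÷ (group copies/total copies). Ratios above one, beyond replicate variation, suggest excess, and ratios below one suggest loss. Favor the pair that agrees best, checking important disagreements by shotgun sequencing because qPCR has biases too.

Also compare your weighted scores with plain mismatch counts, which limited evidence suggests may track sequencing better.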